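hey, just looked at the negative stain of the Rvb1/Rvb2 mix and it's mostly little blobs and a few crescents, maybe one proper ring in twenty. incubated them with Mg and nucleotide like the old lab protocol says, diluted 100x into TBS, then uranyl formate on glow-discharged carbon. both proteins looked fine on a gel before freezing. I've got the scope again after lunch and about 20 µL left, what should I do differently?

Most likely the rings are falling apart on dilution, since you drop the protein 100-fold and take away the Mg and nucleotide at once. I'd do this:

1. Spin the sample for 10 minutes at top speed in a cold microfuge. Make dilution buffer with 25 mM HEPES pH 7.5, 100 to 150 mM KCl, 5 mM MgCl2 and 1 mM of the same nucleotide.

2. Dilute 1 µL portions 20x, 50x and 100x, getting each onto a freshly glowed grid within seconds. Adsorb the stronger ones for just 5 to 10 seconds to limit crowding, then go straight through two or three drops of fresh stain, skipping water washes.

3. As insurance, crosslink 4 µL before diluting, using 0.05 to 0.1% glutaraldehyde for 5 to 10 minutes at room temperature, and quench with 50 mM Tris. If the mix contains Tris, desalt into HEPES first.

4. Make one grid the old way for comparison, and keep the rest on ice.

If the new buffer restores rings, you're done. If only crosslinking works, they're forming but not surviving grid preparation. If everything is still blobs, suspect assembly or freezing damage, which an SDS gel won't show. In that case, check by mass photometry or native PAGE, then reassemble from fresh aliquots, equimolar at 10 to 20 µM each.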